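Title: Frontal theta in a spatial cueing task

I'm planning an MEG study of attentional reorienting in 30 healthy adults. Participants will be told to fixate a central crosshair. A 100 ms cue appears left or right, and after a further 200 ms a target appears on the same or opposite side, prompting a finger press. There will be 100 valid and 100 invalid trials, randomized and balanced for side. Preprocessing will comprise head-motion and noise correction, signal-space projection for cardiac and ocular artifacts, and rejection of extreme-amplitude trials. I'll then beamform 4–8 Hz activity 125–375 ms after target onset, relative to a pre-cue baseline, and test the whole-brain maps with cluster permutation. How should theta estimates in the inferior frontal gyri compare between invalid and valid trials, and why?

A beamformer estimates activity at each location while suppressing fields from elsewhere. Eye movements could differ between conditions and contribute low-frequency signal, but fixation limits them, and projection and trial rejection remove most of what occurs. Any remainder should peak around the orbits, so it is unlikely to mimic a distinct lateral frontal source.

Both trial types share the cue, target and response, but invalid targets also require attention to disengage and shift. This recruits the ventral attention network, including inferior frontal cortex. Theta should therefore rise above baseline in both conditions and be stronger on invalid trials, probably bilaterally with a possible rightward bias, reflecting the added demand of reorienting.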